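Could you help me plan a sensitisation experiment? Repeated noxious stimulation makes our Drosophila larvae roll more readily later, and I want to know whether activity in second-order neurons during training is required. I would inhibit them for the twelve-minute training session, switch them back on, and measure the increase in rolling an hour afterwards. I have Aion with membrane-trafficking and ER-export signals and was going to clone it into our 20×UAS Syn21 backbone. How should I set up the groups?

Build it in 5×UAS pUAST-attB at attP2, leave out Syn21 as a precaution, and validate the line before training anything. Trafficking signals lower the expression required, and a strong vector can impair nociception without activating light. Neurons that are impaired throughout could mimic a failure to sensitise, and you could not attribute it to the training period.

First compare dark-reared, retinal-fed larvae with parental and no-retinal controls, checking both initial rolling and sensitisation. If either is abnormal, exclude light leaks and lower expression. Go stronger only if both are normal and inhibition is inadequate. The defect is known from just one opsin and circuit, so this check matters.

In separate animals, confirm that 460 nm at 0.08 mW/cm² for 30 seconds reduces rolling for twelve minutes, and that 595 nm at 7 mW/cm² restores it.

Then run trained and untrained groups, each with and without blue light, including the controls. Give everyone the amber reset after training. Your answer is how much inhibition shrinks the trained-minus-untrained difference, beyond any effect of light in controls.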